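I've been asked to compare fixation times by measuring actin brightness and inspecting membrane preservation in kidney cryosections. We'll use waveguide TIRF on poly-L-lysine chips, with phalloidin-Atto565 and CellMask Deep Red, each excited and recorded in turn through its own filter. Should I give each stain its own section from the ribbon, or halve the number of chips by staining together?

Bleed-through is the obvious worry, but separate excitation and filters should handle that. What filters can't address is two labels sharing a specimen. Labels that work alone can leave deposits together, and a method that sees only the bottom 150 nm gives surface deposits great prominence.

My two stains are such a pair, for reasons unknown. With CellMask, phalloidin leaves dense bright spots on the waveguide that it doesn't leave alone, whether it carries Atto565 or Atto647N. I could overestimate actin and recommend a poor fixation time.

So I'll use adjacent sections on separate chips, sharing no liquid. One gets phalloidin at 1:100 and the other CellMask at 1:2,000, each for 15 minutes in PBS, with Sytox Green on both for landmarks. I'll check that the bare waveguide beside the actin section is spotless. CellMask also binds the chip itself, so before recording membranes I'll illuminate through the waveguide until the off-tissue background levels off.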